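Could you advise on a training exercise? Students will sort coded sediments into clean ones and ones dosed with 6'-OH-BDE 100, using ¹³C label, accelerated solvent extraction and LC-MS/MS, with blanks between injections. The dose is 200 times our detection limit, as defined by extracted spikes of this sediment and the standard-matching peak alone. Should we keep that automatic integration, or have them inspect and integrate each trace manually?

Most people would ask about carryover, but your intervening blanks will reveal that.

What catches my eye is a vigorous treatment followed by a search for one molecular form, since such treatments can divert material into others. Extra iron in an enzyme assay, for instance, can replace a peroxide product with its isomer, probably by cleaving the oxygen–oxygen bond. Your extraction likewise promotes conversion of analyte and label into an earlier-eluting OH-pentaBDE. For trace quantification, you would locate both peaks from each injection's label and sum them in each channel.

To spoil a yes-or-no answer, though, conversion must push the parent below detection. Your limit already includes that loss, having been set with the same sediment, extraction and peak, and your dose is 200 times higher. Keep the automatic integration and let the students sort by the parent peak.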